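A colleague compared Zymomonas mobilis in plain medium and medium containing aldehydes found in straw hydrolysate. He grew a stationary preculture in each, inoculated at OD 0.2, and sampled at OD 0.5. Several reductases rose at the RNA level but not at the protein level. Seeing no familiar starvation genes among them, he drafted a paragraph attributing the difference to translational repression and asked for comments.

An early harvest combines freshly made transcripts with proteins left from the preculture, which here supplied 40% of the biomass. His untreated preculture may have induced these reductases as fermentation products accumulated, while the treated one removed its aldehydes and ended with less enzyme. That head start would hide real induction. Neither his matched media nor the missing starvation genes excludes it.

His priority is to measure the reductases in both precultures. With treated and control levels T and C, scaled to steadily growing controls, and mRNA ratio r, a stable protein should show a ratio of (0.4T + 0.6r)/(0.4C + 0.6). High control protein despite low mRNA would also point to inheritance.

This explanation is unproven, so he should repeat with exponential precultures and more doublings, watching for protein ratios to approach RNA ratios. Persistent gaps, rapid protein turnover or inadequate inoculum levels would favor post-transcriptional regulation. For now, the draft should describe transcript induction with no detectable protein difference after 1.3 doublings and name carryover as plausible.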